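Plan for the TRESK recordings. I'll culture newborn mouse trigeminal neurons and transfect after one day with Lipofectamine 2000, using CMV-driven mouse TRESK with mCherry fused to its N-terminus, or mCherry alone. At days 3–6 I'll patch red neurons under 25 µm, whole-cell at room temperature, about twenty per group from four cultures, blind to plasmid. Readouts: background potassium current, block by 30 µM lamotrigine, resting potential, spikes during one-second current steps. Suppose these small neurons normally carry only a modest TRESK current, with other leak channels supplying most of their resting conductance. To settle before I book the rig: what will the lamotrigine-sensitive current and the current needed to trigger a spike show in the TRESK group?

TRESK is a two-pore-domain potassium channel that is open at rest and during depolarization, so extra copies add an outward current that opposes injected charge. CMV-driven expression should supply far more channel than the modest native amount, and 30 µM lamotrigine should block a substantial part of it, very roughly half.

Could the mCherry distort this? It sits on the cytoplasmic N-terminus, away from the pore and from the long intracellular loop that carries the main regulatory sites. To change the outcome, it would have to nearly abolish surface delivery, conduction or drug block, which is unlikely from that position. A moderate shift in any of these would only alter the size of the effect, and the lamotrigine subtraction will report functional channel in the very cells I patch.

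I therefore expect a clearly larger lamotrigine-sensitive current in the TRESK group, plausibly severalfold, along with more total background current. The other leak channels are common to both groups, and the added conductance sums with theirs.

The current needed to trigger a spike should rise, because input resistance falls and each picoampere produces less depolarization. The same one-second step should evoke fewer spikes, and the resting potential may be a few millivolts more negative. Lamotrigine will remove only part of the added current, so some difference should persist in the drug. Twenty cells per group should resolve this, and I'll book the rig.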